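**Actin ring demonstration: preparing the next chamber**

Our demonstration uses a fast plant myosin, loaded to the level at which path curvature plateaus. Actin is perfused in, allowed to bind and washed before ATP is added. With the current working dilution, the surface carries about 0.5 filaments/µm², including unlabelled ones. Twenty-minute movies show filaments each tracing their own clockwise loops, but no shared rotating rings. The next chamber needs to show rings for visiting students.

Add more actin. Extra filaments hinder ring formation when the surface is already crowded, at several tens per µm², where they apparently stabilise streams along the perfusion direction. This surface holds only 0.5 filaments/µm², far below the 5–20 at which collective motion typically begins. Its filaments simply meet too rarely.

1. Keep the motor loading unchanged, because the filaments already curve consistently.
2. Raise the actin to give about 15 filaments/µm², so that collisions can gather filaments together. About 2.4 µM unlabelled filamentous actin with a trace of label is a reasonable first attempt.
3. Bind without ATP and wash as usual, so that unbound filaments are gone before movement starts.
4. Divide the labelled count by the area and the labelled fraction, since solution concentration does not guarantee surface coverage.
5. Add ATP and film under dim illumination for 15–20 minutes. Judge the result after ten, because some early rings dissolve.
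6. Rehearse before the visit, as the minimum density for rings is unknown. If filaments still circle separately, increase the actin again.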